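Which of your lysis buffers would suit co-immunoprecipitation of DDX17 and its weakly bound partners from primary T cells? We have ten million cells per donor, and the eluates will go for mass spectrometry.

I don't supply buffers, but I would make a mild one containing 20 mM HEPES pH 7.5, 150 mM potassium acetate, 0.3% NP-40 and 5% glycerol, with fresh EDTA-free protease and phosphatase inhibitors. Pierce IP Lysis Buffer is a ready-made alternative, though its 1% NP-40 may cost you weaker partners. Avoid RIPA.

Compare three versions: 1 mM EDTA, 2 mM magnesium chloride, and magnesium plus 1 mM ATP or AMP-PNP. Chelating magnesium stalls ATP hydrolysis and may retain transient partners, though this is uncertain for DDX17 and disrupts ribosomal complexes. Some partners need nucleotide while others are displaced by it, so analyze samples with and without it if material allows.

Ten million resting T cells yield only a few hundred micrograms of protein, so lyse in 200 µL in low-binding tubes for 20 minutes on ice. DDX17 is largely nuclear, so sonicate briefly and check the pellet by western blot. If much remains there, extract it with 300 mM salt and dilute back to 150 mM.

Many DDX17 partners associate through RNA. Add RNase inhibitor to retain them, or use Benzonase (which needs magnesium) at about 100 U/mL if you want better nuclear extraction and mainly RNA-independent partners.

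Bind for one to two hours at 4 °C with about 2 µg antibody on 10 µL magnetic beads. Wash quickly, twice in lysis buffer and three times without detergent, since NP-40 interferes with mass spectrometry. Move the beads to a fresh tube and digest on them.

Pilot this on spare cells and include donor-matched IgG controls. If weak partners still disappear, crosslink intact cells with 0.5 mM DSP in PBS for 20 minutes, then quench with Tris.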